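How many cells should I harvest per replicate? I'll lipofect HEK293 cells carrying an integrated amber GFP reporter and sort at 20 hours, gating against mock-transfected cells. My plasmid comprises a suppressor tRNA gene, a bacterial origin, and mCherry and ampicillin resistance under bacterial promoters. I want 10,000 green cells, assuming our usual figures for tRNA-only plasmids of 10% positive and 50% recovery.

Leaky GFP is the obvious concern, but your mock gate accounts for that.

A marker sharing DNA with the working gene is more interesting, because neighbouring transcription units can interfere even when different polymerases read them. A CMV-driven marker beside a Pol III tRNA gene can cut the readthrough-positive fraction severalfold while itself looking normal, which would make your 10% optimistic. That requires an active Pol II cassette on the plasmid, however. Both of your protein genes have bacterial promoters, and the reporter sits in a chromosome.

Your usual figures therefore apply. Divide 10,000 by the product of 0.10 and 0.50, and harvest 200,000 cells per replicate, using the plasmid as it is.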